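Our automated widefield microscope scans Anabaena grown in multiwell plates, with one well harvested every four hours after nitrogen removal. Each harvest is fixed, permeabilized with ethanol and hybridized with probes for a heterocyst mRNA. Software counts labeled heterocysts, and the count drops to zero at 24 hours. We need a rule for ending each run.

Stopping at the first zero seems efficient. However, signal above background is proportional to transcript abundance × probe access, so either factor can erase it. Access probably collapses when the envelope forms and recovers as it ages. A zero therefore cannot predict later zeros.

Continue harvesting through about 48 hours. Classify cells by envelope thickness and pigment alone, then calculate labeled/total for each stage, because late positives can be mature heterocysts. Evidence for the timing is narrow, so locate your own gap with a ribosomal RNA probe.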